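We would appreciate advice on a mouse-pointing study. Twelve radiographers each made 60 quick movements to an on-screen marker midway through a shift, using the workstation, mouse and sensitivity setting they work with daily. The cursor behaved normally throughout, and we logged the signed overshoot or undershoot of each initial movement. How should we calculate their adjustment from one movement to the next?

The conventional regression over all trials has one relevant weakness: when people start with an unfamiliar mapping, their large early errors pull the rate down, and only later stable trials should be used. Your radiographers were using their everyday equipment and settings mid-shift, so that learning phase is absent. Keep all 60 movements. For each person, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error, and give −b1 with its confidence interval. Interpret it as an index against shuffled errors, which will give about one.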